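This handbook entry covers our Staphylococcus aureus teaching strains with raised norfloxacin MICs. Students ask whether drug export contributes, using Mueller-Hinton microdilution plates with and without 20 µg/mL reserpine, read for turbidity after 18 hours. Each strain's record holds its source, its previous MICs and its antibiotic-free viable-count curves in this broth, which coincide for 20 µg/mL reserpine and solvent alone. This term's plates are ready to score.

An MIC records failure to grow, whatever the cause, so an inhibitor that slows growth can imitate blocked efflux. That is the risk in Mycoplasma hyopneumoniae, where 20 µg/mL reserpine is inhibitory and testing starts at 5 µg/mL. Our strains' curves already coincide at 20 µg/mL in the assay broth, so score the plates as usual.

1. Check the routine growth and sterility wells, because failed inoculation or contamination invalidates a plate.
2. Record the lowest norfloxacin concentration without visible growth in each series. Read both at 18 hours so that incubation is equal.
3. Divide the MIC without reserpine by the MIC with it. This expresses how much the inhibitor sensitizes the strain.
4. Accept a reduction of fourfold or more across replicates as evidence for efflux. A single twofold step lies within ordinary assay variation.
5. Report the result without naming a transporter, because reserpine acts on several. Describe unchanged strains as showing no detectable reserpine-sensitive efflux, since some pumps may escape inhibition.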